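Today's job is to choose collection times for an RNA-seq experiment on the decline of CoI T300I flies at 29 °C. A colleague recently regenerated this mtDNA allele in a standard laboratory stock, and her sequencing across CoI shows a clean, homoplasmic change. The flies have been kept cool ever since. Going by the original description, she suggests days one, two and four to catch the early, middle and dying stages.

Those dates assume her flies will decline, which CoI alone cannot tell me. Lethality needs an otherwise harmless variant, leucine 109 in mitochondrial CoIII. Most surveyed stocks carry proline, which rescues T300I, so I could end up labeling healthy flies as dying. I will first compare her line's whole mtDNA coding region with the original mutant's. If it matches, with homoplasmic leucine, a survival pilot will set the dates. If it has proline, we must remake the allele from matching leucine mothers, because crossing in males cannot change the mtDNA.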